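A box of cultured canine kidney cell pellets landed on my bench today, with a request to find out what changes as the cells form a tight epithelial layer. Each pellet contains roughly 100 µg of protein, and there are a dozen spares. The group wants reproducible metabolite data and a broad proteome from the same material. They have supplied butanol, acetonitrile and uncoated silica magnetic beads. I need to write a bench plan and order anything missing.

These solvents will leave the protein aggregated on silica, so my biggest choice is how to get peptides back off. A night at room temperature with our everyday trypsin would be convenient, but I would expect to forfeit a fifth or more of the proteins available from a brief digest at 60 °C. Poor access to the aggregates is a plausible cause, though unproven. I will order heat-stable rapid trypsin and its buffer, since I cannot count on our usual enzyme at that temperature.

For extraction, I need 420 µL of chilled n-butanol:acetonitrile (3:1) per pellet, followed by 80 µL of aqueous bead suspension at 10:1 beads:protein. I prefer 400 nm beads for the metabolites' sake. The tubes get five minutes in a cold sonicator and five on ice before I draw off the extract on the magnet.

The beads then go into 100 µL of rapid digestion buffer, with TCEP at 5 mM and chloroacetamide at 20 mM. I will dose the rapid enzyme at 1:25 and run the shaker for 60 minutes at 60 °C and 1,000 rpm. Going to 1:10 for 40 minutes might add a few percent, while stretching to 90 minutes is unlikely to help. The recovered supernatant gets 50 µL of 2.5% trifluoroacetic acid before desalting.

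Support for this is limited, and it cannot separate the effects of heat, buffer, dose and enzyme. Eight spares will therefore go to a pilot, four rapid and four overnight, matched for protein. I am fixing my criteria now as protein and peptide identifications, sequence coverage and quantitative reproducibility. Missed cleavages come last, because the overnight tubes could return neatly cut peptides while leaving many proteins unseen.

If depth were everything, I would consider methyl-tert-butyl ether extraction, dissolving the pellet in 8 M urea and digesting overnight at 1 M. This group needs steady metabolite measurements, so I am keeping the beads.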